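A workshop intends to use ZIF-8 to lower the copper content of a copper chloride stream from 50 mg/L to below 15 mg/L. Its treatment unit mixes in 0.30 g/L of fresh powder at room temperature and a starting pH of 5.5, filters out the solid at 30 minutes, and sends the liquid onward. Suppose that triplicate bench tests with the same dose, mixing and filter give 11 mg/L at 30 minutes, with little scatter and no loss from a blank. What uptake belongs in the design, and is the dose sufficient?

The sampling time should match the quantity required. When that quantity is equilibrium capacity, a short test on ZIF-8 can mislead. The framework is unstable in copper solution and can surrender part of its initial catch during continued contact. Published outcomes differ between laboratories, so anyone seeking an equilibrium value should check their own system by following dissolved copper to a plateau.

This unit, however, removes the solid at 30 minutes. Powder that has been filtered out cannot release copper into liquid that has moved on. The ordinary fixed-time test therefore measures exactly what the designer needs, and it proceeds as follows.

1. Measure the feed concentration, C₀.
2. Prepare three vessels at the working dose, temperature and starting pH, together with a vessel containing feed alone. For a volume V of 1.00 L, the powder mass m is 0.30 g.
3. Mix as the unit does, and filter promptly at 30 minutes through the same grade of filter. Time spent waiting for filtration counts as contact time.
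4. Measure the filtrate concentration, C₃₀. Confirm that the replicates agree and that the blank has kept its copper.
5. Calculate q₃₀ = (C₀ − C₃₀)V/m. The supposed readings give (50 − 11) × 1.00/0.30, or 130 mg/g.
6. Compare the filtrate with the target, allowing for scatter. Here it lies 4 mg/L below the limit.
7. Record the dose, feed concentration, pH, temperature and contact time beside the result, and avoid calling it an equilibrium capacity.

An overnight reading would describe a contact time that this equipment never uses, and subtracting an allowance for later release would understate its performance. On these figures, the designer should enter a 30-minute uptake of 130 mg/g and accept the dose of 0.30 g/L.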